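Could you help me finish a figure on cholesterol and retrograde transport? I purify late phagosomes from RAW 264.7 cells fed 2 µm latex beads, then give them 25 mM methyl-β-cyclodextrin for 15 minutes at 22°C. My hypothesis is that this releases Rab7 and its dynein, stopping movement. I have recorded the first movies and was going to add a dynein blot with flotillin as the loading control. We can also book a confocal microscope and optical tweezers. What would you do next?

Change the loading control first. Under your conditions, expect roughly half of both flotillin and Rab7 to leave, with dynein remaining bound but less clustered. Against either marker, constant dynein would read about 1/0.5 = 2. Meanwhile, your movies could show failing transport without a single motor having left. Not every laboratory finds this pattern, so use the following plan to test it.

1. **Load by bead count.** Everything else depends on this. After washing, measure each suspension's optical density at 600 nm and match the samples using a standard curve made from your beads. Include 0, 10, 25 and 30 mM treatments, and verify cholesterol depletion with filipin. Using exposures in the linear range, express dynein, Rab7 and flotillin individually as fractions of their untreated values. Your hypothesis requires dynein per bead to fall.

2. **Examine the phagosome rim.** Stain for dynein and collect circumferential confocal profiles from 20 or more phagosomes per group, with their identities hidden. Average intensity should corroborate the blot. If it holds steady while the standard deviation along each profile shrinks, the clusters have probably spread, although diffraction hides their fine structure.

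3. **Find out how movement changes.** Count the proportion that move and measure their velocities. With the tweezers, compare time spent above half-maximal load among events of matching stall force. Weakened teamwork produces fewer moving phagosomes and shorter stalls, while those that travel keep their usual speed. Give dynein-coated beads the same treatment to rule out an effect on the motor itself.

4. **Distinguish the remaining explanations.** Cyclodextrin cannot tell you whether scattered dynein or missing Rab7 is responsible. Add purified lipophosphoglycan to a separate sample, and confirm that it breaks up clusters while sparing cholesterol, Rab7 and dynein. A transport defect there would support dispersal as a cause.

Limit the figure's claim to brief treatment of isolated late phagosomes. Longer incubations or living cells would need their own retention measurements.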